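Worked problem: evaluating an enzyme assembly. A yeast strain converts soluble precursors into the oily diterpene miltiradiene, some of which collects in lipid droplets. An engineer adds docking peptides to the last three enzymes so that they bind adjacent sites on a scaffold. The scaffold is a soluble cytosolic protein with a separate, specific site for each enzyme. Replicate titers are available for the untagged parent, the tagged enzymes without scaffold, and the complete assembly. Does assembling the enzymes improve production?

Compare the three strains directly. First divide the mean titer of the complete assembly by that of the tagged strain without scaffold, which estimates the scaffold's effect. Then compare the tagged strain with the parent to see whether the peptides themselves matter. Finally, compare the assembly with the parent to find the net gain. Report confidence intervals from independent cultures, and adopt the assembly if that gain is reproducible and useful.

More strains would be needed if the enzymes were anchored on the droplets. Proteins placed there appear to compete for limited surface, so several anchors can yield less than one. Findings vary between laboratories, and one checks by screening single anchors, beginning with the enzyme whose substrate is most hydrophobic, and testing combinations against the winner.

Here, however, each enzyme has its own site on a cytosolic scaffold. Only the product enters the droplets, and the enzymes make no claim on their surface. The existing controls therefore answer the question, although a higher titer would not by itself prove channeling.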